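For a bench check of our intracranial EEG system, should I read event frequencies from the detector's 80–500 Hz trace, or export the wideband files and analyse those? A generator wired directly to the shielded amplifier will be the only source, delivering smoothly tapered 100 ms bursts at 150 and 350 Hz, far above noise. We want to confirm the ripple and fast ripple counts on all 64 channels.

Measuring bursts through the filter that detected them can mislead, since a brief signal centred outside the passband may leak in and be assigned a frequency there. In patients, this turns strong gamma into apparent ripples. It does require an out-of-band burst to exist, however.

Your generator supplies none. Tapered bursts of that length spread by only a few tens of hertz, leaving both peaks comfortably inside the band.

Use the detector's trace and skip the export. Take each event's spectral maximum between 80 and 500 Hz, split the classes at 250 Hz, and compare each channel's counts with the numbers delivered.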